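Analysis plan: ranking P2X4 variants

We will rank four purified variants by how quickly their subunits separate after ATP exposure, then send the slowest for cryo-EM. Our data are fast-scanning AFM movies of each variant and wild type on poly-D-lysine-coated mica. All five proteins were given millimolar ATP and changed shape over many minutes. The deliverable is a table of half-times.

Ranking will wait for new recordings. P2X4 can rearrange within seconds, and polylysine appears to hinder it, so these half-times could mainly reflect attachment.

We will soak uncoated mica in 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into calcium-free imaging buffer, and adsorb each protein. We will then photolyze 200 µM caged ATP while scanning. Moving receptors will be retained, with about ten aligned and averaged per time point. Once wild type responds in seconds, we will rank variants by time to half-maximal lobe separation.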